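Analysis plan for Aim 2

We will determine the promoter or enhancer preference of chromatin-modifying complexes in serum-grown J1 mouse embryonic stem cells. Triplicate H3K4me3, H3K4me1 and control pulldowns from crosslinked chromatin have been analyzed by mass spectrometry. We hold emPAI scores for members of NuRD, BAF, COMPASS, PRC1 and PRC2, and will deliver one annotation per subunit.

The higher mean score will determine each provisional call, reported with its H3K4me3/H3K4me1 ratio. However, all PRC1 and PRC2 subunits will be designated unreliable in advance, even where replicates agree. Recovery reflects marks throughout a protein's territory, and Polycomb territory extends around weak promoters where both marks are comparably scarce. We therefore anticipate near ties, with PRC2 falling spuriously on the enhancer side. Such calls will be annotated as possible binding around repressed promoters. Because no general near-tie cutoff is established, we will derive ours from calls that ChIP-seq contradicts.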